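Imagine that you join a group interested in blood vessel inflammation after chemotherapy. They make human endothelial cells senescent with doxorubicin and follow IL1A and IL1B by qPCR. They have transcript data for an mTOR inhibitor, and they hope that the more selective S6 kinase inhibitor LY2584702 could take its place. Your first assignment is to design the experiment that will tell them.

Most people would find a dose that abolishes phospho-S6 and then expect the mTOR inhibitor's effect on cytokines. RAS-senescent fibroblasts show why that is risky. There, LY2584702 shuts down S6 phosphorylation with only a small fall in these transcripts, although removing either S6 kinase lowers cytokines and scarcely touches the marker. The drug also spares 4EBP1 phosphorylation, which may explain why it falls short of mTOR inhibition.

Do endothelial cells behave likewise? One compound in one fibroblast model cannot tell us, so you run a pilot, giving half of each independent induction the drug and half the vehicle. Pending those numbers, plan around a modest 20% decline, which is −log2(0.8), or 0.32 cycles.

Call the standard deviation of your paired ΔCt differences s. About 9.5(s/0.32)² + 3 pairs buys 80% power at two-sided α = 0.025 for each gene, so an s of 0.35 means fifteen inductions. Carry the mTOR inhibitor and a double S6K knockdown as positive controls, and judge the replacement by what happens to the transcripts.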